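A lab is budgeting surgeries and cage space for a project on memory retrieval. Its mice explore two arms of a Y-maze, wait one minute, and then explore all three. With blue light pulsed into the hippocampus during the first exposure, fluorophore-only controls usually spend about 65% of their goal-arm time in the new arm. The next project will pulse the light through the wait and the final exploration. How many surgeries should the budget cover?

Start from how the score arises. Preference is 100 × novel time/(novel + familiar time), so an indifferent mouse scores 50. Erasing memory removes only the excess over 50. If controls average C and stimulation removes a fraction f, the group difference is D = f × (C − 50). For 80% power at a two-sided 5% level, each group needs about 16 × SD²/D² mice.

C also depends on what happens during scoring. Sample-phase flashes have ended by then, whereas test flashes may compete with brief, unrewarded exploration. Delay-plus-test light can bring even opsin-free mice to chance, so 65 cannot be carried over.

Taking SD = 12 and f = 1, C = 65 implies 11 surgeries per group, and C = 55 implies 93. At 50, no number suffices.

Assume 50–55 for now, and fund a pilot first. The evidence is thin and distraction is unproven, so compare separate groups of tethered, opsin-free mice given no light, sample light, or delay-plus-test light. Budget from the last group if it clearly exceeds chance. Otherwise, redesign the experiment.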